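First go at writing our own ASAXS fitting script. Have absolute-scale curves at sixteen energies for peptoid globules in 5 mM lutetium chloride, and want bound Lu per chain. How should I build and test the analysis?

I'd fit all sixteen curves together with one physical model, and prove it on simulated data first. Python with lmfit and xraydb is enough.

- Calibrate energy against the Lu L3 edge, near 9.244 keV. Tabulated f′ and f″ work well below it, but within about 20 eV derive them from a measured absorption spectrum.
- Start with polydisperse spheres containing the peptoid-Lu complex, water and a separate LuCl3 phase, giving each solute its own density and volume fraction. Globules may accumulate salt that blank subtraction leaves behind, greatly inflating the count, so take bound Lu from the complex alone. Calculate the complex-valued contrast against solvent containing free Lu, and average the squared modulus of the amplitude over sizes.
- Share radius, width, hydration, salt content and Lu per chain across energies, allowing each curve a flat fluorescence background.
- Fix chain concentration and molecular volume from independent measurements, since both trade against Lu content. Derive globule number density from the aggregated chains, and require bound, salt-phase and free Lu to sum to the total.
- Check the sphere calculation against SasView, then recover known loadings, including zero, from simulations with realistic noise, with and without accumulated salt. Add 1% scale jitter, a 2 eV offset and a 10% concentration error to estimate systematic uncertainty.

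On real data, first plot low-q intensity against f′. It should be nearly linear, and if the change is smaller than your repeatability, report an upper limit. Add a shell only if the residuals demand it. A Stuhrmann decomposition helps when the shape is uncertain, though its pure resonant term is often noisy.

Scattering alone cannot uniquely separate bound Lu from intermixed salt, so map chi-squared against Lu per chain, refitting the rest within plausible bounds. Finally, check the result by measuring free Lu in an ultrafiltrate by ICP. That counts accumulated salt as bound, so also assay Lu and peptoid in washed pellets, and prefer that ratio if the fit is poorly constrained.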